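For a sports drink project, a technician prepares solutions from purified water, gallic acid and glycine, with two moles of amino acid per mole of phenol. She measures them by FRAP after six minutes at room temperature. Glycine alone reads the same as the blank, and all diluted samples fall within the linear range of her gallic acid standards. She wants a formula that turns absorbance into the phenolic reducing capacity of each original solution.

FRAP color is proportional to the iron reduced, so a phenol standard curve applies when the phenol yields the same response in samples and standards. That condition fails when a small thiol such as cysteine is present. Despite barely responding alone, a twofold excess can double the signal or worse, which calls for mercury(II) masking to isolate the phenolics or CUPRAC for a total.

Here the amino acid is glycine, which has no thiol group, and no other ingredient supplies one. Ordinary calibration therefore applies.

The amount of colored iron complex rises in proportion to gallic acid concentration, and Beer's law makes absorbance proportional to that complex. With sample volume, path length and timing fixed, A = b + mc, where c is the concentration in the solution added to the reagent, m is the slope and b is the intercept.

Fit m and b from the standards and rearrange to c = (A − b)/m. For a dilution factor D, the original solution contains D × (A − b)/m in gallic acid equivalents. She can report that value directly.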